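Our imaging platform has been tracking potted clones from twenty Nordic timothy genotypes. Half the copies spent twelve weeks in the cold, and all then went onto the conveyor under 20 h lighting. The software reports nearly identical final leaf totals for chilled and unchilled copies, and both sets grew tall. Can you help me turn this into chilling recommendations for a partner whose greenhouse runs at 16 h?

Mark the requirement as undetermined for now. Timothy's leaf totals often stay level despite a strong flowering response, however accurately they are counted, and 20 h days can replace cold in northern types.

Rerun chilled and unchilled copies at 16 h. Record heading dates and the proportion heading for about 100 days. Separate vegetative, elongating and generative tillers by hand, dissecting uncertain tips, because tall stems may remain vegetative. Recommend chilling as necessary where only chilled copies head, and helpful where it advances or increases heading. Attach the photoperiod to each recommendation.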